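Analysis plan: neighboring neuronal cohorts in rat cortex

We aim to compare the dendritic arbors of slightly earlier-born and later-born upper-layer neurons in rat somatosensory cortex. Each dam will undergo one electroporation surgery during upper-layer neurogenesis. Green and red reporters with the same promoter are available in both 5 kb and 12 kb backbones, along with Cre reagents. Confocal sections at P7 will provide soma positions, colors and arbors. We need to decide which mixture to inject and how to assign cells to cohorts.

Pair the 5 kb green reporter with the 12 kb red reporter, and provisionally treat green-only neurons as the earlier cohort and double-labeled neurons as the later one. Assuming that the large plasmid dilutes out first would reverse these assignments. In mouse cortex, small DNA apparently penetrates to older cells already leaving the ventricle, whereas large DNA stays near the surface progenitors whose later-born offspring settle highest.

Preparation. We will handle stocks cold and inspect them uncut on a gel, since relaxation of the small plasmid could reduce the mobility difference. Mass will scale with length, giving 1 µg/µL green and 2.4 µg/µL red, below the ceiling of about 4 µg/µL. Equal molarity preserves the mobility bias.

Fallback. If red is too faint, we will use a small Cre-switchable two-color reporter at 2 µg/µL and a larger Cre plasmid at 15–25 ng/µL, expecting switched neurons to lie more superficially. Each Cre stock will be titrated between hemispheres toward equal color counts. We will avoid doses near 150 ng/µL, which can abolish the unswitched color and weaken the other.

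Measurement. For each brain, we will subtract the mean pial distance of double-labeled somata from that of green-only somata. We predict a positive difference and will estimate its confidence interval across animals. Raw depths will not be pooled, because embryo age and field strength vary. Arbors will also be compared within animals.

Controls. A size-matched pair should co-express without an offset. After a fluorophore swap, the deeper fringe should follow the small plasmid, which tests whether dimness at depth explains it.

Limits. Mouse offsets are a few tens of micrometers, smaller than each band's spread, so labels only enrich for birth order. The evidence is sparse, particularly for supercoiling, and penetration is inferred. With no formula for the offset, we will measure it in a rat pilot before tracing arbors.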